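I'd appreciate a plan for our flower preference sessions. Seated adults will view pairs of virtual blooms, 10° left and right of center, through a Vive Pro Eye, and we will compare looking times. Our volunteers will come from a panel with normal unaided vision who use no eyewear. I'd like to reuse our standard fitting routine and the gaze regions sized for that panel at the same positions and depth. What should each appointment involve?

Your standard routine and existing regions suit this study.

I would advise differently for people wearing glasses. Hands-on experience, which has not been formally tested, is that frames tend to fold the headset's lower rubber flaps over the tracking illuminators without always blocking the display. In that case you would lower the flaps, warm the headset against fog and retry before rejecting anyone. You would also pilot the regions with glasses wearers, because their gaze data are less accurate and less precise even once calibrated.

Your panel uses no eyewear. There are no frames to push the flaps up, and your regions were sized for the same kind of viewer under the same geometry. Enlarging them to allow for glasses would serve no purpose.

Run each appointment in the ordinary way.

1. Seat the volunteer and fit the headset normally, with its lenses clear.
2. Calibrate. If it fails, look over the fit and lenses, reseat the headset and calibrate again.
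3. Run a brief validation. This applies to any participant, since calibration only reports a pass or a failure, and now and then a passing session tracks badly. Use targets that move with the head and cover the positions and depth of both blooms.
4. Leave out the opening 0.5 s at each target and keep the 1 s that follows. Find the angle between measured gaze and the direction from the eye to the target. Report its mean as accuracy and its standard deviation as precision.
5. If those errors are small enough to separate the left bloom from the right, start the trials. If they are not, refit and repeat the measurement.

Then total the looking time within each region as you intended. You need no additional eyewear pilot for these volunteers, so book the sessions with the routine and regions you already have.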